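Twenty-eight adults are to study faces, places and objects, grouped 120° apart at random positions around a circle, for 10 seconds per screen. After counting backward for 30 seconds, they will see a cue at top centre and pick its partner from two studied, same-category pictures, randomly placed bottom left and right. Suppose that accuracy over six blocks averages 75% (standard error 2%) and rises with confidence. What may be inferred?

Let's put chance at 50% and go through what each step could contribute. Our 75% is 12.5 standard errors above chance, with a 95% interval of roughly 71–79%, so any alternative needs to explain a large effect.

The pictures themselves supply familiarity and category information. However, both options were studied and belong to the same category, so neither feature identifies the partner. Counting backward occupies rehearsal, making simple maintenance in working memory unlikely, and gives no hint about the answer.

The circle also gives each picture a location, and our test triangle resembles the study layout. Sometimes a picture will reappear near its old position, which could attract a choice. But study positions and test sides are random, so the foil is as likely to match its old location as the target is. A preference for matching locations would help on some trials and hurt on others, averaging to about zero. Even if a match occurred for the target on a fifth of trials and always decided the choice, we would gain only about ten points over guessing, and foil matches would take those back. A left or right response preference cancels in the same way.

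We can infer that participants learned which pictures belonged together and retained those associations across the filled 30-second delay. The rise in accuracy with confidence shows that they had some insight into the reliability of their memory. Spatial context may have helped them remember, but chance location matches do not explain the performance.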